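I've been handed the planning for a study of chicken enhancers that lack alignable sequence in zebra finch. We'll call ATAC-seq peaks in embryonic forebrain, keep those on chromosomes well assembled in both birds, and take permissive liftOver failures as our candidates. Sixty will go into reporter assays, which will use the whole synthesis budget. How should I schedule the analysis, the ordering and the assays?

Incomplete bird assemblies would be most people's first concern, but we're confining ourselves to well-assembled chromosomes.

What bothers me is that candidates qualify by going undetected, and only one detector gets a try. A fast search has to choose where to begin and which weak hits to discard. Some real matches fall through, and a search with other rules loses a different set.

For us, the detector is the pipeline behind the chicken-to-finch chains. Between human and mouse, such chains miss many regions that another alignment recovers, even when liftOver is lenient. I can only suspect the same of these birds, and I can't borrow a rate from mammals. If it holds, some of our sixty will have finch counterparts, and we'll have spent the budget testing the wrong class of enhancer.

So the order must wait until each candidate has failed in two independent sources. The first block of time goes to finding a multispecies alignment containing both birds, confirming that it wasn't built from our chains, and matching assemblies. Next I'll run liftOver at minMatch 0.1 and query the same peaks against that alignment, accepting a single base aligned to finch.

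The number placed by the second source alone should show whether my suspicion is right. I'll leave a few days to inspect gene order around some of those, since rescues can be false. Only then will I draw sixty from the peaks that neither source places, order them, and book the assays.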